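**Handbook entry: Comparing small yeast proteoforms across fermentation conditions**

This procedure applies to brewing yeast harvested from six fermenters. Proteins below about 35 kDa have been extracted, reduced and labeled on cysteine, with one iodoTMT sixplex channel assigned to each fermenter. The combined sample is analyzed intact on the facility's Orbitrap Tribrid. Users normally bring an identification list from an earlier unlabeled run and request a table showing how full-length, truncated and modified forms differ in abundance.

1. **Program two MS2 events per precursor: CID at 25% and HCD at 80% normalized energy.** This step matters most. The first supplies sequence, and the second supplies the much greater energy that intact proteins need to release reporters. A single 30/40/50% stepped HCD scan can give accurate ratios while fully quantifying only about one in four cysteine-containing identifications. Separate events roughly double the quantified total, although identifications fall by nearly a third.

2. **Forecast the size of the table.** Multiply expected identifications by the cysteine-containing fraction and by reporter completeness, initially 0.6. Take the cysteine fraction from the user's list, because proteome-wide values can overstate it for short proteoforms.

3. **Run a pilot and revise the forecast.** Count the share of cysteine-containing identifications with six reporters. The default figures rest mainly on bacterial material and one instrument, so yeast may behave differently and the energies may need tuning.

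4. **Set isolation to 2 m/z.** Broader windows admit more interference, while much tighter ones sacrifice signal.

5. **Cycle through several FAIMS compensation voltages.** This increases quantifications and reduces ratio compression. Choose more negative voltages to favor smaller species.

6. **Merge reporter signals in FLASHDeconv.** Include every scan within 10 ppm in deconvolved precursor mass and 30 seconds in retention time. Even unidentified scans help to tighten ratios slightly.

7. **Report only cysteine-containing proteoforms with all six channels.** A proteoform without cysteine should carry no tag, so its reporters suggest a co-isolated neighbor.

8. **Assess compression with a separate control.** Combine one proteome labeled at known ratios with another labeled evenly, because a complete reporter set can still be distorted.

9. **Fractionate after pooling if coverage is insufficient.** All channels then share the same losses. Budget several times the instrument time for about twice the quantifications.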